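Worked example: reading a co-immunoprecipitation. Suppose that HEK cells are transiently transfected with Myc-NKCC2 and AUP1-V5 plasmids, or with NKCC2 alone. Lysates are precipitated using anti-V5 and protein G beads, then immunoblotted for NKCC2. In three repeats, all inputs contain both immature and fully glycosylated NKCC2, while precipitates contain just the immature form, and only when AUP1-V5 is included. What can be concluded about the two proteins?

I start with what the two bands mean. Immature NKCC2 carries the core glycan added in the endoplasmic reticulum, while the fully glycosylated form has passed through the Golgi. Both are in the inputs, so both were extracted and detectable, yet only one comes down with AUP1. Since AUP1 resides in the ER membrane and on lipid droplets, that selectivity makes sense.

Could the immature form simply be sticking to the beads or antibody? Incompletely folded membrane proteins can be sticky, but the NKCC2-only lysate contains the same form, meets the same anti-V5 and protein G, and yields nothing. For background to explain the result, cotransfection would have to raise the amount or stickiness of immature NKCC2 greatly, and nothing described suggests that.

I also wonder whether the proteins meet only after lysis, or share a patch of incompletely dissolved membrane. Indiscriminate association in the lysate should bring down some mature NKCC2 too, so its absence in all three repeats weighs against that. Shared ER fragments are harder to exclude formally, and blotting for an unrelated ER membrane protein would address them, but ordinary detergent lysis and clearing should remove most. I see this as a normal limit of co-immunoprecipitation, with no particular reason to think it dominates here.

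I would conclude that AUP1 associates, in these transfected cells, selectively with the immature, core-glycosylated form of NKCC2, most likely at the ER before Golgi processing. That fits a role in ER quality control. The experiment does not establish whether the contact is direct or bridged by other proteins, whether it occurs at native levels in kidney, or whether AUP1 causes NKCC2 to be degraded.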